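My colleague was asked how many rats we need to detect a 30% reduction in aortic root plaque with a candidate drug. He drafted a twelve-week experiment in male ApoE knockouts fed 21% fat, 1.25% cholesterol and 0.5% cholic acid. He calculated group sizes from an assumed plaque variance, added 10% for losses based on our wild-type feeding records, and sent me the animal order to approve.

The allowance for losses comes from wild-type rats, while the animals being ordered lack ApoE. Normal rats live for months on this Paigen formula, yet it can kill an entire knockout cohort within a fortnight, abruptly and apparently through pulmonary edema. No increase in group size compensates for that.

The order should wait until the diet is settled. Chow yields mild root lesions by six months of age, which may suffice. If the drug test needs more disease, give a few knockouts a milder feed for at least four weeks. Observe breathing and activity twice daily, and measure lipids at baseline, near day five and weekly. Stop the feed if lipids keep rising steeply, euthanize rats that labor to breathe, and reject the formula if necropsy shows edema or emboli. Laboratories have had mixed outcomes, which makes this check in our own line necessary.

He should then recalculate numbers using plaque variability on the chosen diet, retaining chow controls and allowing for later deaths that a short pilot cannot exclude.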